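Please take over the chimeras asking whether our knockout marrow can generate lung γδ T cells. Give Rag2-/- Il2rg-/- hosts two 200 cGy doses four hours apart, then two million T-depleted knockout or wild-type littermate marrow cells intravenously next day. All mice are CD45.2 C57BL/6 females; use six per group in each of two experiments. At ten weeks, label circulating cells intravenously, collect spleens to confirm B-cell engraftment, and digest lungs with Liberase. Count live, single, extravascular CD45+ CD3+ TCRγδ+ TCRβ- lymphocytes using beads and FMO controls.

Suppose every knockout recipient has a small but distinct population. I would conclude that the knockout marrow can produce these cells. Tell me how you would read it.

With every mouse carrying CD45.2, we cannot see directly where a lung γδ T cell came from, so we need to consider sources other than the graft. In an ordinary host, resident γδ cells could survive irradiation and give us exactly this small population, however good splenic engraftment looked. These hosts, however, lack Rag2 and cannot rearrange a T-cell receptor. Surviving host cells therefore cannot supply a true CD3+ TCRγδ+ population, and a congenic marker would add little. The modest radiation dose is also reasonable, since the lymphoid compartments are already empty.

Next we should consider mature γδ cells carried in with the marrow, which could expand over ten weeks. This is the strongest alternative, because depletion is never perfect. Still, they are a small fraction of marrow to begin with, and the graft is T-depleted while its progenitors remain plentiful. Any passengers would also have developed in a knockout animal. For them to mislead us, the knockout would have to permit their earlier development, block production from adult marrow, and leave enough after depletion to populate every recipient. That is possible, but less likely than new production.

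Could the events be something else? Intravenous labelling excludes blood cells. Autofluorescent lung macrophages, dead cells and doublets are addressed by the lymphocyte, viability and singlet gates together with the FMOs. Liberase damage would tend to hide a population rather than create one. Small numbers are also unsurprising, because adult marrow poorly replaces the fetal-derived Vγ6 cells that contribute to the normal lung pool. The wild-type chimeras share that limitation.

I would go ahead as planned and read the result as you do: knockout marrow can produce lung γδ T cells. I am fairly confident, with a small residual risk from carryover. The claim concerns capacity, and does not imply normal numbers, subsets or function.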